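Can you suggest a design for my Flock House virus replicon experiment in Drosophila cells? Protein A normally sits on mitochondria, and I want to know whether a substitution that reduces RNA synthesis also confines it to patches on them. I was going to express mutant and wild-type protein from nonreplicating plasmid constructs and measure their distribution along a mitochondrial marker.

A viral protein's location can depend on how it is expressed. Some hepatitis C NS5A mutants cluster from plasmids though not in replicons, while at least one clusters during replication when an equally impaired mutant doesn't. Experience differs between research groups, so test protein A directly, however your plasmids look.

Image replicons carrying wild type, your substitution and two distant mutations that lower RNA and protein A just as much at fixation. Score patchiness blind at comparable staining. Pursue a targeting defect if your substitution alone gives patches.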